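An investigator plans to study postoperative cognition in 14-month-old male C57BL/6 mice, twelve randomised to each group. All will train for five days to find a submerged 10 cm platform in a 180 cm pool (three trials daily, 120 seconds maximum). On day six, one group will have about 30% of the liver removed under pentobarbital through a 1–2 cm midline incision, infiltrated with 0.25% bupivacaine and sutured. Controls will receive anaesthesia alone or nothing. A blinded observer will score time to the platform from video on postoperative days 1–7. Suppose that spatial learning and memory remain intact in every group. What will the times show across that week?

Time to the platform depends on swimming speed as well as route, so the operation could lengthen it without touching memory. Bupivacaine wears off within hours, and a mouse may still be sore and tired the next day. The question is how much slower it would swim. As a rough estimate, a trained mouse in this large pool might take 20–40 seconds, with animals differing by 10–15 seconds or more. A 10–15% loss of speed would add about 2–7 seconds, which is small against that spread. A convincing imitation of memory loss would need speed to fall by around a third, or substantial floating.

That much impairment is unlikely in mice recovering normally. The incision is small, the limbs are uninjured, a 30% resection leaves ample working liver, and escape from water strongly motivates a brief swim. Any slowing should be greatest in the first day or two and then fade. An animal with a reopened wound or obvious illness would be a different matter and should not swim.

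Residual pentobarbital could also slow the mice, but a single dose should be largely cleared by the next day, even with somewhat reduced liver capacity. The anaesthesia-only group checks for a general hangover.

With learning and memory intact, I would expect broadly similar times in all three groups, staying near the trained level or shortening further as daily testing provides more practice. The operated mice may lag by a few seconds on days 1–2, but a substantial or sustained separation is unlikely. If an early gap does appear, take path length and swim speed from the existing videos before interpreting it, since equally direct routes swum more slowly would indicate physical recovery rather than forgetting.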